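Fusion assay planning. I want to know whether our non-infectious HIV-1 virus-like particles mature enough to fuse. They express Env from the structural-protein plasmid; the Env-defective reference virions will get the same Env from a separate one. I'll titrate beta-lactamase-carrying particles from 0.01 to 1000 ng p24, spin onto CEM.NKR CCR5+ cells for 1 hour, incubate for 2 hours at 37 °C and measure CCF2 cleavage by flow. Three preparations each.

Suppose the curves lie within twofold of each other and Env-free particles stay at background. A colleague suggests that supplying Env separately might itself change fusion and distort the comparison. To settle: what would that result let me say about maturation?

CCF2 cleavage requires beta-lactamase to reach the cytoplasm, and the negative Env-free particles show that delivery depends on Env. This bears on maturation because an uncleaved Gag lattice restrains fusion through the Env cytoplasmic tail, assuming that tail is full length.

Supplying Env separately could change how much is incorporated, but the protein and its route into particles are the same, and this arrangement routinely gives fusion-competent virions. To conceal a major maturation defect, it would have to handicap the reference severalfold, by just enough to cancel that defect. This is possible but unlikely, and an Env-to-Gag immunoblot would check it. Saturation could also hide a difference at high input, but a titration over five orders of magnitude allows comparison on the rising part of the curves.

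The result would support saying that the particles mature enough to fuse, with Env-dependent entry within about twofold of the reference per unit of p24. The colleague's concern does not overturn that. It would not show that every particle matures, that Gag cleavage is complete or that normal conical cores form, which would require immunoblotting and electron microscopy.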